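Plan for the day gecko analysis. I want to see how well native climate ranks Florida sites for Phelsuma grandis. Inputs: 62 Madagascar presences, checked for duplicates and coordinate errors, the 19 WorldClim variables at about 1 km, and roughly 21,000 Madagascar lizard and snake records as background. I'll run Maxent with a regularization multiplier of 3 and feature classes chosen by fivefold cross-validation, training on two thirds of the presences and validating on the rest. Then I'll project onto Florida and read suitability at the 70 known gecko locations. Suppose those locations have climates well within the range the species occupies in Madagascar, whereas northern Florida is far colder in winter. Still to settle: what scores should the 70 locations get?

Suppose the model validated well in Madagascar but gave the 70 Florida locations scores near zero. Both cross-validation and the held-out third sample the native region, so neither would reveal a failure of transfer. The fault would have to lie in the fitted responses or in their projection.

The first candidate is overfitting. About 41 training presences and 19 correlated variables could produce a narrow envelope, and nearby validation records could flatter it. However, a regularization multiplier of 3 strongly favours few terms and smooth responses. Maxent also sees only climate values, so it cannot penalize a site simply for being abroad. To reject climates well inside the occupied range, it would need sharp gaps within that range, which this penalty makes unlikely.

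The second candidate is extrapolation. Florida could combine individually familiar values in unfamiliar ways, or exceed the training range for a variable such as temperature seasonality. That would have to affect a heavily weighted variable at most gecko sites, which the stipulated climatic match makes unlikely. It is more relevant to northern Florida, where clamping may hold responses at their training limits. Even there, the background includes cool Malagasy highlands against which this mainly lowland gecko's preference for warmth can be learned, so scores should already be low at the cold limit. A novelty map would show where the exact values deserve little weight.

The 70 locations should therefore receive moderate to high suitability, broadly overlapping the scores of native presences and clearly exceeding those of northern Florida. On the cloglog scale, a rough expectation is 0.5 to 0.8 for many sites, with some lower, against values approaching zero in the north. These are relative scores rather than probabilities of establishment, and the plan is suitable for ranking sites as it stands.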